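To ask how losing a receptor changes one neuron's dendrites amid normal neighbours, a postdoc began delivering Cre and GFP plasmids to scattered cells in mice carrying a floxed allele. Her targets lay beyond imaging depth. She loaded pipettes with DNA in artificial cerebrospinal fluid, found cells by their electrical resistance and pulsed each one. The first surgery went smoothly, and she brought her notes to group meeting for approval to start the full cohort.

Filling an extracellular pipette with extracellular fluid is customary, but here it can leave every cell unlabelled despite convincing contacts. She might then wrongly blame the deletion. Our review recommended carrying the plasmids in potassium gluconate (125 mM), NaCl (10 mM), HEPES (20 mM), Mg-ATP (3 mM) and Na-GTP (0.4 mM), at pH 7.3 and 290 mOsm. She should advance only until resistance gains 8–10%, stimulate silent contacts and skip any that never fire. This advice rests on one laboratory's experience, so she should verify expression in two or three control mice.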